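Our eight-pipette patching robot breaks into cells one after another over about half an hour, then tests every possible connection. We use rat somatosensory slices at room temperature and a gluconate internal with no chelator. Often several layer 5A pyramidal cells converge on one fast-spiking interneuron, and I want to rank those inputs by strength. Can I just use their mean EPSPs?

These EPSPs nearly double during the first 20–30 minutes of presynaptic dialysis, even without chelator. Failures and paired-pulse ratio fall, suggesting increased release. Your ranking could therefore reflect patching order.

Compare inputs at matched times from each pyramidal break-in, reporting early and plateau values separately. Evidence for the source is limited, so check it. Hold an interneuron for at least 45 minutes and patch a fresh connected pyramidal cell, then separately replace the interneuron instead. Whichever replacement restarts growth is the likely source. Do not extrapolate between layers, since equivalent layer 2/3 inputs stay stable.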